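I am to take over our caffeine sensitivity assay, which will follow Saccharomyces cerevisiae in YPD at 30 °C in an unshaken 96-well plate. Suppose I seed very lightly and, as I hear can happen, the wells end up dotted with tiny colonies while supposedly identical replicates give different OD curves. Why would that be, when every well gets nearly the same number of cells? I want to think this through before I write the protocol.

The effect itself is real. Lightly seeded yeast in still YPD grows into distinct microcolonies within a day, and replicate curves diverge. Heavier seeding gives a continuous lawn and curves that lie on top of one another. My instinct about cell numbers is no protection: the counting error on a thousand founders is one over the square root of a thousand, or about 3%, but getting the count right doesn't make the curves match.

As for why, my best guess is position. Colonies land differently in every well, so the light may cross more yeast in one than in the next. That is unproven, though, and the wells could really contain different amounts of biomass. I therefore can't count on mixing them before a read to repair the data, and I can't claim that only a lawn could ever give good readings.

Fortunately, the remedy holds under either explanation, so these are my steps.

1. I will grow the cells to log phase and measure their OD600 in a standard spectrophotometer.
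2. I will dilute them in YPD to 0.02. If the culture reads 0.5, that means 0.4 mL of culture plus 9.6 mL of medium.
3. I will combine 100 µL of this with 100 µL of double-strength caffeine in YPD, using plain YPD for controls, and pipette gently three to six times.
4. I will run the plate at 30 °C with shaking off and read it every 30 minutes.

I mustn't trim the volume to save reagent, since shallower wells give clumps and noisier curves even at the same starting OD. Sloshing as the plate moves may be responsible for that.

I don't need to settle either mechanism to get started. The protocol will specify a final OD600 of 0.01 in 200 µL.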